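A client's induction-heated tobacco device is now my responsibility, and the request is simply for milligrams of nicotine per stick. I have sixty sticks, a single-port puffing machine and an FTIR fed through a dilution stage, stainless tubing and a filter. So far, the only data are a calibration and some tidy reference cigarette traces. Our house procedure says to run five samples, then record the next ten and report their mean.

I should measure in short sets, each on freshly cleaned tubing and an unused filter, and include the first stick every time. The five that our procedure throws away could contain my best data. Residue from heated tobacco can become an expanding reservoir for nicotine, so subsequent peaks come through weakened and delayed. Tidy cigarette traces can't rule that out.

Support for this is qualitative and may not carry over to our rig, so I'll spend twelve sticks on a continuous pilot. I'll follow the yield and the gap between the nicotine and acetaldehyde peaks. My sets will end before that gap widens or the yield slips. I'm pencilling in three sticks each, and can go longer if timing and recovery stay stable.

For milligrams, I'll multiply total diluted flow in L/min by the integral of net concentration in mg/L over minutes, covering the whole tail and matching temperature and pressure. The client gets the mean and standard deviation of the set averages, plus my stopping rule. Before signing, I want air-only blanks, proof that cleaning resets the response, and chromatography on directly collected pads.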